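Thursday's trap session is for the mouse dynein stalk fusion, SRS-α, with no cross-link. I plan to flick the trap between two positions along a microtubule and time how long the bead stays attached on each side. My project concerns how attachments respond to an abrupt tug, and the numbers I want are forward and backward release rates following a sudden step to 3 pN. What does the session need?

I should use the jumps as planned. They would be insufficient if I wanted to call directional release a general property of this protein, since its faster forward release appears with jumps and is undetectable with slow ramps. That claim would require comparing both on one preparation. But sudden loading is my actual subject, and a gradual pull would answer a different question. I'll establish microtubule polarity, collect lifetimes in both directions, and report the rates as responses to a 3 pN step, along with the rise time and event criteria.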